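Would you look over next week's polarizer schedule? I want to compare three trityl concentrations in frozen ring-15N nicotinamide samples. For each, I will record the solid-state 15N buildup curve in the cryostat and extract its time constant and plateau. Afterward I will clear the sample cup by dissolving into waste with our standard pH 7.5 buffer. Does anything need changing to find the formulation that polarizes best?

Most people would keep the standard buffer, and here they would be right. The medium matters when nicotinamide's ring polarization has to reach another magnet in solution. In one setup or more, that polarization is lost at neutral pH and retained at pH 12–13. Reports from different labs are mixed, so a future liquid-state experiment would call for your own comparison of both media, with any neutralization loss included.

Your measurement finishes while the sample is still frozen. The buffer only washes it into waste and cannot affect a curve that has already been recorded.

Keep the sample mass, nicotinamide concentration, glassing solvent and temperature constant. Optimize the microwave frequency, saturate any residual 15N signal, and monitor buildup with small-angle pulses at fixed intervals. Fit S(t) = Smax × [1 − exp(−t/τ)], checking that it describes the curve, and compare plateaus at the same receiver settings. Choose the formulation that gives the most signal within your available polarization time, and clear the cup with your usual pH 7.5 buffer.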